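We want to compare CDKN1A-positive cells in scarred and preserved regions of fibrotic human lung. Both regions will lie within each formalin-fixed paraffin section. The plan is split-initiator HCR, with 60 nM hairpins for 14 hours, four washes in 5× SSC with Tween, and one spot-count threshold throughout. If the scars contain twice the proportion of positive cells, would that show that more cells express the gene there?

The usual objection, that blocks differ in fixation and RNA preservation, has little force when both regions share a section. What catches my eye is the lengthy exposure of two unlike surfaces to an abundant signal-generating reagent. Leftover reagent can produce signal independently of the target, and there's no guarantee that it does so equally everywhere. Identical handling therefore needn't make it cancel.

In paraffin sections, a night in 60 nM hairpins can yield nonspecific signal, probably because the excess is retained by tissue or polymerizes with no initiator. That would raise positive calls. If scar collects more of it, your twofold difference could be partly or wholly false. If it falls evenly, it could instead shrink a real ratio. I can't tell you which applies, so the result alone wouldn't establish your claim.

The thing to vary is the amount of hairpin, which deserves as much attention as the length of amplification. You need the long incubation to lift true spots above lung autofluorescence, so leave it at 14 hours and go down to 6 nM of each hairpin. Lung cells can be classified by spot counts under that condition, and background is reportedly lower, though by no established amount. Take adjacent sections through 6, 20 and 60 nM, each with a probe-free counterpart, and include one without hairpins to reveal the scar's own fluorescence. Use the least hairpin that keeps known positive cells detectable, and judge scarred and preserved regions separately against the same regions in the probe-free section.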